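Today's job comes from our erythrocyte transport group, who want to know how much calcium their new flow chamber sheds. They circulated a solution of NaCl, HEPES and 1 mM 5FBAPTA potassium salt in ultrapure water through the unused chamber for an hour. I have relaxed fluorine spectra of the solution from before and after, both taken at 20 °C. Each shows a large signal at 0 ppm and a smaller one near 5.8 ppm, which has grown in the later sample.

Could any chelated calcium be missing from these spectra? It would be if the group had handed me loaded erythrocytes. In those cells, part of the calcium complex seems to attach to protein, probably hemoglobin, and its signal near 7.3 ppm flattens into the baseline at 20 °C. I would then need a washed lysate at 37 °C, with that extra area counted as calcium-bound.

But the liquid in this chamber was salt, buffer and chelator, and the chamber has never held blood. There is no protein for the complex to attach to, so the two signals represent the whole chelator pool.

I can therefore do the ordinary calculation. Calling the 0 ppm area F and the 5.8 ppm area B, I get chelated calcium as B/(F + B) × 1 mM. With free chelator in large excess, this is nearly all the dissolved calcium. The later value minus the earlier one, multiplied by the circulating volume, is the amount shed in an hour. Any allowance for an unseen pool would only inflate it.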